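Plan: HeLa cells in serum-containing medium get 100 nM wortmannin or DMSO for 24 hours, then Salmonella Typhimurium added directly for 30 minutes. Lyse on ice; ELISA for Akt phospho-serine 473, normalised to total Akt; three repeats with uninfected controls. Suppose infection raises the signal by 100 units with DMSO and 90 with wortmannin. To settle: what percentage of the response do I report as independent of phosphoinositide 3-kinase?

Wortmannin inhibits phosphoinositide 3-kinase (PI3K) covalently, but it is reactive and short-lived in serum-containing medium, with activity lost over roughly minutes to a few hours. Enzyme that has been modified stays inactive, but cells keep making more. After 24 hours, essentially no active drug should remain, and much of the kinase activity may have recovered. Adding bacteria directly supplies no fresh inhibitor.

The arithmetic gives 90/100, or 90% of the response remaining, but this measures PI3K independence only if PI3K was blocked during the infection. A fully dependent response could give the same numbers after recovery. Repeats, uninfected controls and normalisation to total Akt cannot distinguish those explanations.

No percentage should be reported as PI3K-independent from this design.

Repeat with fresh 100 nM wortmannin added about 30 minutes before the bacteria and left in throughout infection. In parallel wells, stimulate with insulin or EGF and confirm that the same treatment abolishes Akt phosphorylation. Including that control on the 24-hour schedule would show how much inhibition had faded. Add an LY294002 arm as a chemically distinct comparison, and subtract each treatment's own uninfected baseline.

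The Salmonella response may still survive fresh drug. If it does while the growth factor response disappears, report the remaining percentage as wortmannin-insensitive, since some PI3K isoforms are poorly inhibited at 100 nM.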